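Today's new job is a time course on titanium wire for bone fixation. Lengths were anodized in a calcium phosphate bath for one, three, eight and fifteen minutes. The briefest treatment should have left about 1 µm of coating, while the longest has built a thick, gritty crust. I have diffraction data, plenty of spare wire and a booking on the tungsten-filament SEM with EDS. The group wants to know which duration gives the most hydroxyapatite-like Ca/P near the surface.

Most people would tape the wires to a stub and take spectra of the outside. I'll record those too, but I won't eliminate anything with them. They can exceed cross-section ratios by up to roughly 0.5, and because thickness and texture change with time, a shifting offset could pass for a chemical trend. On the thinnest coating, the beam will also blend the outer and inner layers, and a poor coating might look nearly ideal.

So I need transverse sections in conductive resin, ground and then polished with diamond and colloidal silica. Once I see that the rims have survived, I'll scan at least three separate radial lines per duration at 12 kV. Thick coatings get three points per micrometer, averaged over the last 2 µm before the resin, staying clear of holes and inner oxide. The thin one gets ten points per micrometer and a 0.5 µm window, with some mixing unavoidable. Each line's ratio is its mean calcium atomic percent over its mean phosphorus atomic percent.

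This procedure has had little validation, so I want diffraction to show apatite in whichever duration wins.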